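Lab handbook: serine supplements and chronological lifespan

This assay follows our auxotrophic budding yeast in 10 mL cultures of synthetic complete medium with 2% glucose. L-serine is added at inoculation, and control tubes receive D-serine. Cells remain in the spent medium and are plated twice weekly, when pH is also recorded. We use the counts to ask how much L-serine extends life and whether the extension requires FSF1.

Give every strain an untreated baseline, because D-serine can itself extend lifespan.

1. Run both isomers at 5, 10, 20 and 30 mM, since thresholds may vary by strain. Expect D to match untreated at 5 mM and give intermediate survival from 10 mM.
2. Report L minus untreated, D minus untreated and L minus D with confidence intervals. The last alone can understate the benefit.
3. Judge inactivity by survival, since unchanged pH and failed nutritional rescue cannot establish it.
4. Test the FSF1 deletion at every dose, because 30 mM can conceal dependence evident at 5 mM.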